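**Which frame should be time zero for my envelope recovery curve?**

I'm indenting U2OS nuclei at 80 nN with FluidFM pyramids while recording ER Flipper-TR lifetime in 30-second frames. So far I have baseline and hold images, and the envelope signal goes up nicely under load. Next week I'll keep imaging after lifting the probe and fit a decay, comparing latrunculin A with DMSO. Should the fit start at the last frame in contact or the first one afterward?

After a deep indentation with a pyramid, lifetime tends to rise again when the tip comes out, in the envelope, the ER and the contact site. Withdrawal probably adds stress, since sluggish recovery cannot produce an increase. Your first option would force a decay through a rise, and your second would follow a freshly disturbed cell.

The most useful change is the probe. With a sharpened cylinder, lifetime holds steady or drops a little on exit. Its more local load can also expose a higher envelope lifetime after actin disruption, where a pyramid may show no difference from DMSO.

1. Get a cylinder with a 1 µm aperture and a 50° bevel. Match its stiffness to any pyramids you keep using.
2. Step through forces, approaching at 1 µm/s. Cylinders puncture at roughly 10–50 nN, sometimes with a dip in envelope lifetime. Pyramids puncture at roughly 50–100 nN, possibly without one, so you may already be through. Count 150 nN as penetrating.
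3. Record baseline, the whole hold, the moment after withdrawal and a frame about five minutes on. Your 30-second frames are fine. Never vary hold length or retraction speed.
4. Draw separate envelope, ER and contact-site masks. Use the long lifetime from a two-exponential reconvolution, with the short component fixed within each image.
5. Per cell and mask, compute loading = indented − baseline, and withdrawal = first retracted − last in contact. If withdrawal is positive, don't model it as passive relaxation.
6. Check that it exceeds both drift in untouched cells and creep in cells left indented for the same total time.

This pattern rests on few cells from one line and setup, so run a pilot to learn how large and lasting it is in yours. Also remember that Flipper reads lipid packing, so lifetime alone won't establish a mechanical cause.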